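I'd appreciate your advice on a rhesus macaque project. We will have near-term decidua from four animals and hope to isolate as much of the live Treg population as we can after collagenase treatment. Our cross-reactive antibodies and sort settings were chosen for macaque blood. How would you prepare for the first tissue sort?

Run a pilot first. In human term decidua digested with collagenase, some Tregs bear CD127 and can fall outside the blood gate, and CD25-high CD26-low is a workable starting point. That isn't established for macaques, and even the human results depend on the lab.

Using rhesus-reactive antibodies, label a sample of digest for CD4, CD25, CD26 and CD127, then fix and label FOXP3 and Helios. Under the same CD25-high boundary, compare CD26-low with CD127-low for double-positive purity and for the share of all double-positive CD4+ cells retained. Take the better performer into your live sorts.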